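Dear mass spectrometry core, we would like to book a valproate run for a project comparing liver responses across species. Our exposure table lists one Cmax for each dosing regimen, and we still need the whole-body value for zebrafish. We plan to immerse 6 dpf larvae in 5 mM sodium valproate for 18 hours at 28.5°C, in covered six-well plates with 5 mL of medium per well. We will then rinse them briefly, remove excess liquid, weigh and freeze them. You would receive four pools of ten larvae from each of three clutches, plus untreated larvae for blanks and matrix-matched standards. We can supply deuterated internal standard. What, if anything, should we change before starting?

Your design would give a well-replicated whole-body concentration at 18 hours. The table, however, asks for Cmax, and those are the same only if the concentration is still rising or has levelled off when you collect.

With constant immersion that is plausible. Ten or even fifty larvae will barely deplete 5 mL of 5 mM drug, and covers limit evaporation. Sensitivity should be ample at this dose, while deuterated standard and matched matrix should handle ion suppression. A brief, consistent rinse is a reasonable compromise between carryover and leakage, so I would leave the analytical side alone.

A constant bath does not guarantee a constant body burden, though. At 6 dpf the liver and kidney are functioning and still maturing, and conjugation or export may increase during exposure. Valproate could therefore peak early and then decline, although results on this differ between labs. I can't say that it will, but twelve pools at one time cannot reveal it, and an underestimated peak would make zebrafish liver look more sensitive than it is beside the other species.

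The exposure itself also matters. Valproate is a weak acid, so uptake depends strongly on pH, and 5 mM for 18 hours could harm larvae enough to alter what they retain. Both can be handled within the same experiment.

I would change the sampling to a time course, collecting one pool of ten per clutch at 1, 2, 4, 8, 12 and 18 hours, each from its own well. That makes eighteen samples instead of twelve and keeps three biological replicates throughout. Report the highest mean concentration as the observed Cmax, along with its time. As precautions, hold the medium at the pH used in your liver response experiments, and confirm heartbeats at collection so that dead larvae are excluded and counted. I am unsure where the peak will fall, but confident that this design will give you a defensible table entry.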